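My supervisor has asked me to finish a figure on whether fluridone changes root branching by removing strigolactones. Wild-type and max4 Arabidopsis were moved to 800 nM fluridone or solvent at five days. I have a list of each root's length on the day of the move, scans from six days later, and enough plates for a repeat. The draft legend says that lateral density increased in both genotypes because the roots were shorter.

I can't keep that legend without seeing where the laterals sit. Fluridone can raise their actual number on root formed before the move while sharply lowering it on root formed afterwards. A total might look unchanged, and new growth alone would show only inhibition.

The starting lengths give me an approximate boundary. I'll measure that distance from the root–shoot junction, then record emerged laterals and length on each side. Each zone gets compared with the same zone in solvent-treated plants of that genotype. If the upper count rises, shortening isn't the whole explanation.

Day six is awkward, though. The gain seems to follow an auxin rise during the first day, and by six days carotenoid deficiency has been layered on top. For the repeat, I'll mark tips, scan daily and focus on days three to four, checking that this timing suits our plates.

Only then can I address strigolactones. If max4 shows both changes just as wild type does, their depletion is unlikely to be the main cause. I'll include a GR24 add-back, scored the same way.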